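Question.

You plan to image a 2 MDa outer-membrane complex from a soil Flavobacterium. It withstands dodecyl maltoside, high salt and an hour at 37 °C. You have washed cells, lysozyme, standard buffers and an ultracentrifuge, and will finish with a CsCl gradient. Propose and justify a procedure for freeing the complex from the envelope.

Model answer. The obvious fear is that detergent will dismantle the complex, but it is stated to be stable. More important is that one layer to be removed lies beneath another, and agents penetrate coverings poorly. RNA probes, for example, label deep flatworm cells weakly until a clearing solution is used, which possibly loosens the tissue.

Here the outer membrane shields peptidoglycan from lysozyme. Treating only whole cells probably leaves fragments that bundle OmpA-like proteins into copurifying particles, making the target a minority of the sample.

I would therefore lyse first, in 1% dodecyl maltoside, clarify, and centrifuge at 140,000 × g for 40 minutes. I would digest the resuspended pellet in detergent buffer with 0.5 mg/mL lysozyme and 5 mM EDTA for 15 minutes at 37 °C. A second high-speed spin should separate the complex from the released proteins before the gradient.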